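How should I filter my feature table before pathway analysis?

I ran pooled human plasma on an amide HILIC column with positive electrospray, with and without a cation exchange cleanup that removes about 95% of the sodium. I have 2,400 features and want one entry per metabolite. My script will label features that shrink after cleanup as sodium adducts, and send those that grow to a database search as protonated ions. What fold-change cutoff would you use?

Best answer: No cutoff will work, because sodium adducts can grow after desalting. Polar amino acids eluting after sodium can give larger [M+2Na−H]⁺ peaks, probably because suppression eases while enough sodium remains to form adducts. Expect decreases only for early, less polar ones such as leucine. Your script could therefore turn adducts into false metabolites. Instead, group co-eluting features by their spacing from [M+H]⁺, which is 21.982 for one sodium and 43.964 for two. Evidence for this pattern is limited, so locate sodium at m/z 226.95 and check known amino acids on either side.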